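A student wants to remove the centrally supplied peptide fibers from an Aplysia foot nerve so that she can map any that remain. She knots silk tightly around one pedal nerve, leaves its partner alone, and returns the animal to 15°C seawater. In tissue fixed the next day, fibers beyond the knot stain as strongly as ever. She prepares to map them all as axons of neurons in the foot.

**What would her map get wrong?** It could label central axons as peripheral, because disconnected fibers can still stain normally after a day.

**When should she fix instead?** She should start at three days, since fading probably requires degeneration. That timing has limited support, from the esophageal nerve, so she should also sample later.

**What should she look for?** Foot-side fading relative to the untied partner indicates central axons, even without the buildup that fast transport predicts. Remaining fibers may still be degenerating, so their origin needs confirmation by backfilling.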